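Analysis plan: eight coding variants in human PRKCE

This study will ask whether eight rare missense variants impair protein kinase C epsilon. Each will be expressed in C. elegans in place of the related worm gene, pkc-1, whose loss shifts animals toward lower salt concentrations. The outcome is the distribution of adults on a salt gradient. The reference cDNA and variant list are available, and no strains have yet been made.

Construct. All humanized alleles will contain, in order, the pkc-1 promoter, GFP::T2A, the in-frame human coding sequence and stop codon, the unc-54 3′ UTR, and a loxP-flanked cassette encoding neomycin resistance and pharyngeal GFP. The cassette will be retained. We will avoid a plain coding swap between the native promoter and 3′ UTR, because it can mimic a null despite correct insertion and transcription of a competent gene. Harmless and damaging variants would then be indistinguishable.

The chosen architecture rests on PTEN at daf-18 alone. Its benefit may reflect protein abundance, but neither the mechanism nor the responsible element is established. We will therefore reproduce it in full and validate it at this locus.

Editing. Cleavage will fall just downstream of the start codon, and homology arms of approximately 500 bp will flank the worm reading frame. A matched null will use identical reagents with the human sequence omitted.

Measurement. Gradients will develop overnight from a 50 mM NaCl plug. Each plate will receive 100–200 adults and be counted after 40 minutes. The index is (A−B)/(A+B), where A and B are the salt-zone and control-zone counts. The plate is the unit of replication.

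Condition for proceeding. Reference, null and wild-type strains will be tested on the same day. Variant construction will begin only when the reference exceeds the null by comfortably more than between-plate variation. Full restoration is not required.

Failure to rescue. Sequencing and RT-PCR will not be accepted as evidence of sufficient expression. We will overexpress the cDNA in the relevant sensory neurons from an extrachromosomal array, and revise the knock-in if that rescues.

Comparisons. Each variant, in the unchanged layout, will be compared with the reference humanized strain. A known kinase-dead allele should resemble the null, confirming dependence on activity.

Limits. The design will be dropped if native 3′ UTR regulation proves essential. If the kinase cannot function with worm partners, we will edit conserved pkc-1 residues.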